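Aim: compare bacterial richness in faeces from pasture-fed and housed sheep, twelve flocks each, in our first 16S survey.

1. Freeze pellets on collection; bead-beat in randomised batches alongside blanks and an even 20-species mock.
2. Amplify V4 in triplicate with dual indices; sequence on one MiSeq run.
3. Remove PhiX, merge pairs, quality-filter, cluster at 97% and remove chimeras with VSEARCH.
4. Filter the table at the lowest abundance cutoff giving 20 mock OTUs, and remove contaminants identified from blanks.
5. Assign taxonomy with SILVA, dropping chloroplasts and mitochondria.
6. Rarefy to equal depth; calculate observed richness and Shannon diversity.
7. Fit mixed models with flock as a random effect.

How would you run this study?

Richness is sensitive to anything that adds or removes rare sequences, so that is where I looked for trouble. Reagent contamination should be minor in material as dense as faeces, and your blanks cover it. Randomised extraction protects against batch effects, rarefaction addresses unequal depth, and the flock term respects your unit of comparison. Clustering at 97% merges close relatives, but remains a reasonable basis for comparing groups.

Step 4 needs more thought, because it assumes that 20 OTUs means the right 20. Related mock species can merge over the short V4 region, while divergent gene copies, surviving chimeras or reads misassigned from faecal samples can add OTUs. You could reach 20 with missing members balanced by artefacts.

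The cutoff may also transfer poorly. Each mock member makes up roughly 5% of that community, so the threshold can rise a long way without any visible loss. Much of the richness in sheep faeces lies in taxa below roughly 0.1%. One stubborn artefact at, say, 0.3% would set a cutoff that cleans the mock perfectly while deleting most real faecal OTUs. Choosing the lowest qualifying cutoff does not prevent this, and because contaminants are removed afterwards, one of them could set it.

Applying the same threshold to both groups does not necessarily cancel the damage. If one diet supports a longer tail of rare organisms, that group loses more, and the difference could shrink or even reverse. Shannon diversity would be less affected.

I would run the study with step 4 changed. Match the mock OTUs to their reference sequences to check recovery and identify artefacts, without tuning the count to 20. Then remove contaminants and apply a light filter fixed in advance, such as dropping OTUs seen only once across the run. I am fairly confident that the original rule risks distorting richness, although how badly depends on your run.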